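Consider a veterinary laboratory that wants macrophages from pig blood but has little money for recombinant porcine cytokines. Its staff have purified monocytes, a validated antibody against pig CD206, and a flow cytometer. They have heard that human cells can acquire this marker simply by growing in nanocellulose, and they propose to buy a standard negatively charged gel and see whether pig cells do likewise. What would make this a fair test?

A fair test needs phosphate on the fibrils. With human monocytes, the standard carboxylated product yields only around half as many CD206-positive cells, and sulfate fewer again, so a poor result could merely reflect the purchase. Take 0.5% phosphorylated gel and protect its concentration: one part 10× PBS goes into 19 parts gel, and one part concentrated cells into 20 parts of the blend. The human evidence is modest and may not transfer to pigs. Check on day six against a stiffness-matched carboxylated gel and unstimulated cells from the same animal.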